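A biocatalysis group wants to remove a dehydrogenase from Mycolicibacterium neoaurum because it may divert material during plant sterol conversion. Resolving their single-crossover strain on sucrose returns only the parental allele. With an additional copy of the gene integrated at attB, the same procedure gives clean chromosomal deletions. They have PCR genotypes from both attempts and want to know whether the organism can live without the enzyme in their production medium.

The customary inference is that a gene deletable only beside a spare copy must be essential. Its flaw is that it equates recovery with viability.

Consider how a deletion colony comes about. The second crossover must occur on the correct side, with frequency a. The mutant must persist among its siblings, by a factor c, and survive sucrose, with probability s. Finally, it must be able to form a colony, with probability v. Roughly:

Deletion yield ∝ a × c × s × v.

The group wants v, but any small factor can empty the screen, and a spare copy might improve factors other than v. A significance test on the yields cannot separate them. How often this misleads is unknown.

Now start with cells whose native gene is already gone, and replace the integrated copy. This requires no homologous crossover, outgrowth among wild-type siblings or sucrose. If e is the exchange efficiency, an empty vector yields about e × v, and a gene-carrying vector yields about e. Dividing cancels e:

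R = verified empty swaps per microgram ÷ verified control swaps per microgram.

To measure R:

1. Confirm that the only intact copy is at attB.
2. Transform in parallel with equal amounts of empty and gene-carrying attB vector, marked differently from the resident one.
3. Select for the incoming marker alone, on production medium at process temperature, allowing time for slow colonies.
4. Count only colonies that have lost the resident marker. Verify nulls by PCR and Southern blot.

R near one means that the gene is dispensable there. Passage the null without antibiotic, screen for vector loss, measure growth and complement any defect. R of zero with an efficient control supports essentiality. A tiny R calls for sequencing the nulls for suppressors. If neither vector exchanges, R is undefined and regulated depletion is needed.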